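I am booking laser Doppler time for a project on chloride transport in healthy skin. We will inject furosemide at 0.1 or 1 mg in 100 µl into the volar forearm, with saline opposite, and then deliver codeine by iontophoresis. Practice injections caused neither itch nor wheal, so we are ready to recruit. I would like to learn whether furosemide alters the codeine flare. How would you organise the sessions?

Spend the first session on the injections alone. Your practice runs cannot exclude vasodilation, which often occurs without either sign. Allow for roughly 3 cm² of flare with saline, about 1.5 cm² more at your low dose, and 3–4 cm² more at your high dose. A straight comparison after codeine could mistake that excess for an enhanced response.

Take a baseline image of about 25 cm², inject, and rescan every minute for ten minutes. Measure the connected area exceeding that site's baseline mean by two standard deviations, and log itch and wheal separately. Subtract each volunteer's saline area from their drug area and look for growth with dose. My estimates are rough and published findings conflict, so use this pilot to check them and to choose your sample size.

In later sessions, run both injections with and without codeine on one timetable. Your estimate is (furosemide with codeine − saline with codeine) − (furosemide alone − saline alone). Read it with some reserve, because flares covering the same skin may not sum.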